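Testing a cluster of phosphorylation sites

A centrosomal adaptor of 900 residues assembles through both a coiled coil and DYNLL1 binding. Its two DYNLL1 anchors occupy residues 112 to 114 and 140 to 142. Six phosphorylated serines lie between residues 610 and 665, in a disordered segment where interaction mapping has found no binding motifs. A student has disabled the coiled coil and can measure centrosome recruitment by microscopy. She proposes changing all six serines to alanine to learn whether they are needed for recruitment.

A hasty review would reject this design on the grounds that alanines might weaken DYNLL1 binding, and would demand constructs that the student does not need. That concern applies when a substituted site falls within the strand the partner holds. For DYNLL1, the region to protect covers the anchor, at least five residues before it, and a small downstream margin. Changes there can add up across motifs, so they must be tested separately, alone and together.

Here those regions run from about residue 107 to a little beyond 114, and from about 135 to a little beyond 142. The nearest serine to be changed is more than 450 residues away, in a segment with no known motif. The six-alanine mutant is the right first experiment, and she should proceed as usual.

1. Change all six serines in a single construct, using the backbone with the disabled coiled coil, and verify it by sequencing.
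2. Express the mutant and its parent at similar levels in cells lacking the endogenous adaptor. Confirm by immunoblotting that both are full length.
3. Check that the parent is phosphorylated under the assay conditions and that the mutant loses the corresponding signal.
4. Measure centrosomal intensity relative to cytoplasmic intensity, using an independent centrosome marker. Compare cells at the same cell-cycle stage, score them blind, and repeat with independent cultures.
5. If recruitment falls, divide the cluster into smaller groups or restore serines individually to find which ones matter.

Normal recruitment would show that these six sites are dispensable for this readout. Reduced recruitment would implicate the serines, and inhibiting the responsible kinase in cells expressing the parent would help establish whether their phosphorylation is what counts. That is the ordinary follow-up for any alanine mutant. None of the six needs to be held back for the sake of DYNLL1.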